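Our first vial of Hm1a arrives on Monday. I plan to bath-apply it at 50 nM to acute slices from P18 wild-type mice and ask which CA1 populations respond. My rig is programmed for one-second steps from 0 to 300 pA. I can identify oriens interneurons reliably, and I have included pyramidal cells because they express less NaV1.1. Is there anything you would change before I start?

Make your primary measurement the probability of spiking to a fixed synaptic stimulus, set beforehand to work about half the time. Step-evoked rates may barely move in responsive neurons. A borderline EPSP is more revealing because it needs only a slight boost, probably supplied by dendritic sodium channels, to trigger a spike.

Cut angled parasagittal slices and leave synaptic transmission unblocked. With the cell close to −60 mV on 50 pA or less, stimulate the Schaffer collaterals ten times at 1 Hz, adjusting until you get four to six spikes. Lock that setting, add Hm1a, and count again. Then retune to 50% and divide the new intensity by the old one.

Look for a probability gain of roughly 0.3 in oriens interneurons. Your pyramidal cells should gain too, even under normal inhibition, and may need only about half their original stimulus. Lower NaV1.1 expression does not make them insensitive.

Use interleaved vehicle recordings as your negative control, compare groups, and watch the fiber volley and field EPSP slope for altered input.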